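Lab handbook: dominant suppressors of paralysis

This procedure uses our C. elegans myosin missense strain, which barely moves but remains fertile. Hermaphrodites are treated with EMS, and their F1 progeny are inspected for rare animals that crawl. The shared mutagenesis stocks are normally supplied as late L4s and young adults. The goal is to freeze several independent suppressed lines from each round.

Because crawlers are picked in the F1, the usual stocks are too old.

1. Synchronize larvae and give EMS at L2, after the first molt. Lesions can take several divisions to become mutations, so later treatment, especially of adults, yields apparently mosaic crawlers that fail to transmit.
2. Spread the parents over many plates and keep one line per plate. Sibling clusters are usually small, and this ensures independence.
3. Freeze only lines with crawling F2, since these prove inheritance. If many fertile candidates give none, treat earlier next time.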